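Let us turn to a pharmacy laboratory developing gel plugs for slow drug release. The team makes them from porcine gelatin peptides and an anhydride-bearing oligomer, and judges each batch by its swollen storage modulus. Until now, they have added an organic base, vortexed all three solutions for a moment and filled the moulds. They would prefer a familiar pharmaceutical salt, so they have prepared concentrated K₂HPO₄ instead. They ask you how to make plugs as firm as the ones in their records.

Tell them to get the peptide and phosphate clear before starting the reaction. Those two form a white precipitate on contact. With oligomer already present, cross-linking begins while that solid is still dissolving, and the plugs turn out uneven and soft. Saving the phosphate for last invites the same trouble.

So they should thoroughly mix all the phosphate into the peptide for half a minute or more, until every trace of haze disappears. Then they add oligomer, vortex for five seconds and cast. Gelatins differ, so have them confirm beforehand that theirs clears.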